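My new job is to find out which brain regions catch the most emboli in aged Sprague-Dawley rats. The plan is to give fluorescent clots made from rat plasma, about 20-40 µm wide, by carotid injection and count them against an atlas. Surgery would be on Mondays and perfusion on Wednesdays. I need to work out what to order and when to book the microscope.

Small fluorescent fibrin clots can become undetectable in rat brain within a day, even when delivered properly. I don't know whether our strain and preparation behave that way, but a Wednesday map could be blank wherever the clots first lodged. I'll order polystyrene beads in a second colour and add just enough to confirm delivery, since they last a week. A few rats examined at 1 and 24 hours will show whether our clots last too, and only persistence would justify trying longer waits. Meanwhile, I'll book perfusion for Monday, within an hour of each injection.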